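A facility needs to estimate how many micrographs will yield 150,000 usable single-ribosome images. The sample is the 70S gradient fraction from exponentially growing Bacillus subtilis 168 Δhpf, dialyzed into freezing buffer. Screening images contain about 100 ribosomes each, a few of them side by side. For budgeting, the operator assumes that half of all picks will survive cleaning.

Start from what reaches the grid. A gradient selects particles by how they sediment during the spin, whereas a micrograph records their state at freezing. If an image contains M monomers and D dimers, its ribosome count is n = M + 2D. The fraction in dimers is f = 2D/(2D+M), leaving n(1 − f) single ribosomes.

If a share q survives cleaning, collecting T usable monomers takes N = T/[qn(1 − f)] micrographs.

Now determine f. In bacteria making long-form hibernation promoting factor (HPF), it can be substantial even for an exponential-phase 70S fraction. The likely reason is that a ribosome holding an HPF dimer binds a vacant ribosome after the spin. With wild-type Bacillus, we would therefore count pairs before budgeting.

This strain, however, has hpf deleted. It lacks the linking protein, so f is effectively zero, and occasional neighbors can be treated as independent particles. The expression reduces to the ordinary estimate:

N = T/(qn) = 150,000/(0.5 × 100) = 3,000.

Schedule about 3,000 micrographs, pick single ribosomes automatically, and classify as usual. Update q once the first batch has been processed.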